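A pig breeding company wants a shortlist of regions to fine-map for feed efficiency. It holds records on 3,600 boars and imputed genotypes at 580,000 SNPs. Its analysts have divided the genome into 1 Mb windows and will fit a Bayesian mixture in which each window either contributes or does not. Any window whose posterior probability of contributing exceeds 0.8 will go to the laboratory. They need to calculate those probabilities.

Causal loci occupy the same windows however many markers are typed. The proportion occupied, P, is therefore independent of panel density.

A window's posterior odds equal its Bayes factor times P/(1 − P), so an inflated P pads the shortlist. If w of W windows are included, the likelihood is proportional to P^w × (1 − P)^(W − w). A uniform prior then gives the update Beta(1 + w, 1 + W − w).

This update is only as good as w. With markers far exceeding boars, a common-variance model can admit almost every window, apparently to absorb noise. With window-specific variances, an included window of negligible variance resembles an excluded one, so P barely moves.

Independence from density supplies the solution. Run the update on about 50,000 evenly spaced SNPs with a common variance and dispersed starts. Fix P at its posterior mean, restore all SNPs and calculate the window probabilities. Repeat at P's credible limits to see which candidates survive.

Only limited simulations support this procedure, so verify that it recovers a known P simulated on the boars' genotypes.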